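Why can a treatment that would work now fail later?

After DNA copying, spare primers can be removed with an enzyme that digests single strands. If the polymerase is still present when the mixture cools, however, it extends paired primers into double strands. Adding more digesting enzyme is then unlikely to help.

Water extracts of dried blood can accumulate the metabolite NAD+ in the freezer, probably through surviving enzymes. Adding solvent before storage largely prevents this, but adding it afterwards undoes nothing. In both, change continues until something stops it, so the moment of intervention matters.

**Exercise**

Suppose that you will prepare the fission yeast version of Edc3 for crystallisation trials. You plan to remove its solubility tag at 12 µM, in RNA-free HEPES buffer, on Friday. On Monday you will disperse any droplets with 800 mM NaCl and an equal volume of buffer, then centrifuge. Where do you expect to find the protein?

**Solution**

The weekend corresponds to the freezer storage, and Monday's salt to the treatment that comes too late. If droplets form, they may mature into a less soluble state, leaving much of the protein in the pellet. This would probably be a physical rearrangement, so removing an enzyme offers no protection.

For this species, that is only a suspicion. It rests on budding yeast Edc3 and Pat1, which condense below 1 µM, resist salt and glycerol, and dissolve in arginine, more readily at an hour than at a day.

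To settle it, cleave a small portion and test it within an hour and again after three days. Compare salt and glycerol with 0, 50, 100, 250, 500 and 750 mM pH-adjusted arginine, measuring the fraction left soluble after spinning. Ageing should appear as a higher dose requirement or poorer recovery. Keep the bulk tagged meanwhile, then add the lowest effective treatment within an hour of condensation.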